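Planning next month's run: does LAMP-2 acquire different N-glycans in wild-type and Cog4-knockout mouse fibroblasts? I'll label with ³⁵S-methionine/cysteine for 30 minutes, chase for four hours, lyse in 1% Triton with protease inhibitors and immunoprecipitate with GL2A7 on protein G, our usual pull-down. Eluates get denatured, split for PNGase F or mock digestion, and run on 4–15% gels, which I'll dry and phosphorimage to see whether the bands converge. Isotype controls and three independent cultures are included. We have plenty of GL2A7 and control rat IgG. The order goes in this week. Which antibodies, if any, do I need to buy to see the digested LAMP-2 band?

What actually makes the band visible? The phosphorimager records ³⁵S in the methionines and cysteines of LAMP-2, and PNGase F leaves those in the polypeptide when it removes the glycans. If I were blotting, I'd have to ask whether GL2A7 still recognises the denatured, deglycosylated protein. Here, though, it has finished its job before the enzyme goes in, so losing the epitope at that stage costs me nothing.

The labelled protein does have to survive until I capture it. Cog4 loss disrupts Golgi processing, and poorly glycosylated LAMP-2 could turn over faster during the chase. But LAMP-2 normally lasts far longer than four hours, so even a severalfold shorter life should leave a usable share of the pulse. A fainter knockout band would still answer my question, since I'm comparing mobility. Four hours should also let most of the label clear the ER and meet the Golgi enzymes I care about.

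Could the pull-down miss the knockout's glycoforms? That would need GL2A7 binding to depend strongly on mature sugars, and I have no particular reason to suspect that. The protein is still folded and glycosylated in Triton, and this antibody on protein G is already our routine. The mock-digested knockout lanes will show recovery anyway, with the isotype lanes identifying background.

Then there's where the product lands. Stripped of N-glycans, LAMP-2 should fall to roughly 40 to 50 kDa, near the eluted heavy chain. An anti-rat secondary would light that chain up on a blot, but the IgG is unlabelled and won't register on the screen. O-glycans will remain and could keep the two genotypes from converging completely, which affects how I interpret a residual gap without making either band harder to see.

I'm confident I don't need to buy any antibodies. I'll run it as planned with the GL2A7 and control rat IgG we have, and read the digested band from its own radioactivity.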